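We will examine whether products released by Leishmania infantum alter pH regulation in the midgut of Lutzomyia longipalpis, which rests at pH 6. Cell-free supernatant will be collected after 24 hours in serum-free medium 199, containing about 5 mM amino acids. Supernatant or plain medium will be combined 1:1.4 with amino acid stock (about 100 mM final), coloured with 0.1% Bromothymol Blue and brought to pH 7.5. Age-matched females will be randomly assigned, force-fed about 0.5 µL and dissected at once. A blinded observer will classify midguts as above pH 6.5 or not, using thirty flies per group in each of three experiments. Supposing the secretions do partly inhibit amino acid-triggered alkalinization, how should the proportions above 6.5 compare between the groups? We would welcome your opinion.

If this experiment misled you despite clean-looking controls, I would first suspect the medium, since its own amino acids could trigger alkalinization. After mixing, though, it contributes only about 2 mM against roughly 100 mM in total, and both groups receive it. Even complete consumption by the parasites would change the stimulus by about 2%, which is too little to mimic inhibition. Acid produced during culture is largely dealt with by bringing both mixtures to pH 7.5, and any remaining buffering difference should be modest beside the shared components.

The other step I would examine is immediate dissection, because the meal enters already above your threshold. If the gut had no time to act, both groups would look blue. However, half a microlitre lies in close contact with an epithelium that actively restores pH 6, and feeding and dissection themselves take time. Staying alkaline should therefore depend on the amino acid response, and residual meal alkalinity would mainly shrink a difference.

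I expect a smaller proportion of midguts above pH 6.5 with supernatant than with plain medium. Most controls should remain above the threshold, while partial inhibition should let more treated guts, though not all, fall back towards pH 6. Plain medium is a suitable comparator.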